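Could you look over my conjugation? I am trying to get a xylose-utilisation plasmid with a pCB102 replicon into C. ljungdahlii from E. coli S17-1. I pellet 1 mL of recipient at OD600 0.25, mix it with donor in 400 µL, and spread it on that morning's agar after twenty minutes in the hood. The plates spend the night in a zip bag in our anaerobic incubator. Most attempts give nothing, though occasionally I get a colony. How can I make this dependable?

Transfer in these matings is rare, and water on the plate makes it rarer. Twenty minutes is unlikely to dry your agar enough, and the bag traps moisture. Leave plates unsealed and inverted at 37 °C for one to two days, then make them anaerobic. Use fortyfold more recipient, combining pellets from 40 mL of each partner in about 100 µL total. Spread and incubate anaerobically, unbagged, at 37 °C for 12–20 hours, letting everything dry completely. The benefit's size is uncertain, so run a fresh plate alongside with equal cells.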